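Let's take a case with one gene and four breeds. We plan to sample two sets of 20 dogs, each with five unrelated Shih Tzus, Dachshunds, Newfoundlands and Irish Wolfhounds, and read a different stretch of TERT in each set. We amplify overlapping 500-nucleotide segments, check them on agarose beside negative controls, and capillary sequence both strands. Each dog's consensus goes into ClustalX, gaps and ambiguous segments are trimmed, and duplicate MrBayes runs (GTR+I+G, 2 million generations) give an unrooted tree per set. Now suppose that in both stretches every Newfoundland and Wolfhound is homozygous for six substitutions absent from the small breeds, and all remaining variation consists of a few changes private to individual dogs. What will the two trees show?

The molecule being read is genomic DNA, whose inherited sequence does not respond to sampling, waiting or transfer. An occasional damaged base or polymerase error is diluted among many templates and checked by reading both strands. Such errors could at most add a stray private change, and could not create or erase six substitutions shared by ten dogs.

A more relevant concern is that each dog's two alleles are collapsed into one consensus. Heterozygous sites become ambiguity codes and may be trimmed, which can discard real signal. Here, however, the six informative sites are homozygous, so they give clean peaks and align without difficulty. They would be lost only if they happened to lie in trimmed segments, and nearly all would have to go to remove the grouping. Heterozygous private changes may disappear, but this merely shortens terminal branches.

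GTR+I+G also has more parameters than so few changes can estimate well. That makes rate estimates and absolute branch lengths sensitive to the priors, but six concordant sites with no conflicting ones leave little doubt about the split. The private changes cannot support rival groupings, because none is shared between dogs.

Both trees should therefore show one well-supported internal branch, with posterior probability near 1, separating the ten Newfoundlands and Wolfhounds from the ten Shih Tzus and Dachshunds. Each side will be essentially an unresolved star in the consensus tree, with slightly longer tips for dogs retaining private changes. Newfoundlands will not separate from Wolfhounds, nor Shih Tzus from Dachshunds, and any apparent subgroups will be weakly supported. The two trees will agree on this large-versus-small split, although, as unrooted trees of linked stretches of one gene, they will not show which state is ancestral, how the breeds are related overall, or that TERT determines size.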